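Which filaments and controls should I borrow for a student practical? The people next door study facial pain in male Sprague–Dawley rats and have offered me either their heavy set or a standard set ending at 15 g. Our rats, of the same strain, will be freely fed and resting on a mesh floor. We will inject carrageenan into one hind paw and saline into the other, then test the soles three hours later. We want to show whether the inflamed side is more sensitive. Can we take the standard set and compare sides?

Yes, take the standard set and compare the paws.

Your neighbours' heavy filaments are useful for the chin of rats feeding from the tester's fingers, where thresholds lie near or above 15 g. Side comparisons also mislead in that preparation after one mental nerve is constricted, because the uninjured side's threshold rises over weeks while the injured side's stays stable.

You are testing the hind paw a few hours into an inflammation, in fed rats with no constricted nerve. There is neither a food reward nor a nerve lesion to drive that drift, and the standard series was made for the site you are testing. Use the ordinary procedure.

1. Randomise which paw receives carrageenan, and keep the allocation sheet away from the student doing the scoring.
2. Put the rats on the mesh early enough for exploring and grooming to have stopped by the three-hour mark.
3. Lay out the 0.4, 0.6, 1, 2, 4, 6, 8 and 15 g filaments, and start at 2 g.
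4. Press perpendicularly against the middle of the sole until the filament bends, and hold it for a few seconds. Count a brisk withdrawal or flinch as a response, and repeat any trial spoiled by walking.
5. Step down after a response and up after none. Once the response first changes, give four more stimuli, making six around threshold.
6. Calculate the 50% threshold in grams as 10^(X + kd). Here X is the base-ten log of the last force in grams, k is Dixon's tabulated value for the response pattern, and d is the mean log step between filaments. Assign 15 g to a paw that never responds.
7. Repeat on the other paw, balancing the order across rats.

Compare the two paws with a paired test, and have the students read a lower threshold in the carrageenan paw as mechanical hypersensitivity.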